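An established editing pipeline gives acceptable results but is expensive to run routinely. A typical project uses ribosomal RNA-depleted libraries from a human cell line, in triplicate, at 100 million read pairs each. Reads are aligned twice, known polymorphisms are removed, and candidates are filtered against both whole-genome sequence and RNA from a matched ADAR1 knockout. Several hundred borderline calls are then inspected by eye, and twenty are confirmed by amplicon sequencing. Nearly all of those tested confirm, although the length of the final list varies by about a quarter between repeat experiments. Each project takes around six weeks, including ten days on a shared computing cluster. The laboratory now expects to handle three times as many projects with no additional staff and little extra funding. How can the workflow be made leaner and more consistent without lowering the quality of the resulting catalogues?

The largest saving is to make the controls reusable. Sequence the genome and knockout once per cell line, bank matching cells, and build a fixed mask of variants and artefacts. Then align once, realigning only reads that support novel or non-Alu candidates, in an automated workflow with fixed software versions.

Don't mask calls merely for surviving ADAR1 knockout, because ADAR2 can sustain substantial Alu editing, especially in the introns these libraries retain. This varies between lines, so check the existing knockout data for an excess of clustered A-to-G over G-to-A. If present, use that knockout only to label ADAR1 dependence, and judge artefacts by genome and alignment evidence, or an ADAR1/ADAR2 double knockout when affordable.

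The variable list length most likely reflects sites hovering around the detection threshold. Check by downsampling repeat experiments to equal depth and comparing only positions well covered in both. If they converge, define a core catalogue requiring, for example, twenty reads, three edited reads and 5% editing in two of three replicates. If they still differ, compare Alu editing indices and intronic read fractions, and standardise culture or extraction accordingly.

Turn past inspection decisions into filtering rules, and release borderline calls as a provisional tier without review. Since nearly all tested sites confirm, replace validation for each project with a periodic pooled amplicon run, sampled randomly and including calls near the threshold or previously removed by the knockout filter.

Keep the triplicates, and cut depth only if downsampling shows that the core catalogue survives, since discovery depends heavily on coverage. Projects that only measure known sites can skip discovery altogether.

Before switching, rerun two or three completed projects, checking recovery of confirmed sites, replicate agreement and the A-to-G fraction. Restore any step whose removal makes these worse.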